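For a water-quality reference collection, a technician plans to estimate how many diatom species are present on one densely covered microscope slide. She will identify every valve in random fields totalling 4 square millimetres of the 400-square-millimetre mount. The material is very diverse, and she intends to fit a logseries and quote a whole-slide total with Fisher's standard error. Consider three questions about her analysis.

How do her counts arise?

Valves settle across the mount, and her fields intercept 1% of them. Abundant species almost always appear, while most of the rarest lie outside the fields. She therefore observes s species among n valves in area a and must extrapolate to area A, just as an ecologist does from plots to a region.

Will her error bar be the right size?

No. For species-rich logseries communities sampled at this fraction, the genuine standard error is about three to five times Fisher's. The estimate can be sound while its nominal 95% interval fails more than half the time.

What should she calculate?

She should begin with the area-based variance. After solving s = α ln(1 + n/α), she needs ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). These give

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Coverage of about 95% is established under the logseries, but not for real mounts where valves may cluster. She should test the abundance fit, remembering that a pass cannot exclude bias, and refit about 1,000 simulated counts. She should then quote S ± 1.96√Var(S), or the simulated interval if wider, as conditional on a logseries across the slide.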